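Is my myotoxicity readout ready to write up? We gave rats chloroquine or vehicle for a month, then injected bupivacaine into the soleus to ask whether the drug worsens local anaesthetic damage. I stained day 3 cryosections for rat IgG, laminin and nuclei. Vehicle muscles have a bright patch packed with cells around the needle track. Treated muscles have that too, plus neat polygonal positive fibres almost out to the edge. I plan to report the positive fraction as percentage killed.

**Best answer:** Those neat outer fibres may be alive. IgG enters whenever the membrane becomes permeable, and a fibre can survive that. If chloroquine promotes leakage, your count inflates death in the treated rats alone.

Set intensity thresholds and normal sizes from uninjured solei of each treatment group, then rescore whole sections blind. Call a positive fibre leaky if it has normal size and shape, peripheral nuclei and no surrounding infiltrate. Call it necrotic if cells surround or invade it, usually with a shrunken or irregular outline. For each rat, report 100 × fibres in each class / all fibres, listing regenerating and doubtful fibres separately.

Then examine the outer region in further rats at about day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei and dystrophin at the membrane. Replacements will be small and centrally nucleated, and will express embryonic myosin.

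The evidence for such widespread, survivable leakage is limited and comes from autophagy-attenuated mice, so let that follow-up decide whether it applies to your rats.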